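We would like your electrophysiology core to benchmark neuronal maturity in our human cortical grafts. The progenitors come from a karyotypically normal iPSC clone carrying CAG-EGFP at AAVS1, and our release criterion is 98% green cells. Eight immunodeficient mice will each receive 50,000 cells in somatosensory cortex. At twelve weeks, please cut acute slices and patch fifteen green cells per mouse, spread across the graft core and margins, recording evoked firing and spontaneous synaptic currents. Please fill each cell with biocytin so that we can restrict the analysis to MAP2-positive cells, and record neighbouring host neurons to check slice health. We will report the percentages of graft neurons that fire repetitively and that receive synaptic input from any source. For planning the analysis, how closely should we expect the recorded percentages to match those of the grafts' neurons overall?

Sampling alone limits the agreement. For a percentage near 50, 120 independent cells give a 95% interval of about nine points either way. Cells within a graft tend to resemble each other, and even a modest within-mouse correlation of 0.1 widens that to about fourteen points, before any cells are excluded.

Those intervals apply only to the population available for patching, which consists of cells that remain green. The release criterion establishes that nearly all progenitors fluoresce, but says nothing direct about their descendants at twelve weeks. It has been observed experimentally that some human neurons lose visible EGFP as they differentiate, even when it is expressed from AAVS1. Should the more mature neurons be the ones that go dark, the recordings would understate both repetitive firing and synaptic input. The evidence for that link is thin, and the affected fraction must be measured in these grafts.

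Sections from each mouse should be stained for a human marker and MAP2, with neurons selected blind to the green channel and then scored for native fluorescence sufficient for targeting. If 70% were visible and 40% of those received input, the overall value could lie between 28% and 58% before sampling error. Recording more green cells would not narrow that range.

The analysis should thus allow for underestimation of unknown size. Both percentages should be labelled as applying to reporter-positive neurons, with graft-wide bounds calculated from the independent count.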